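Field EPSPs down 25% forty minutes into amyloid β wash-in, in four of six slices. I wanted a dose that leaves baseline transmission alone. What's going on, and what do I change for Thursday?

Most likely the peptide is depressing transmission at this dose, and variable oligomer content or delivery could explain the two spared slices. Rundown or a solvent effect comes next.

Check your existing traces first. A steady fiber volley with a falling EPSP fits synaptic depression, whereas both falling suggests slice decline or electrode drift.

On Thursday, interleave vehicle with a third and a tenth of your current concentration, all from one preparation. Require 20 minutes of flat baseline, match DMSO at 0.1% or less, and keep temperature, flow and oxygenation constant across the switch. If vehicle also drops, fix the solvent or perfusion. Otherwise, take the highest dose that stays within about 5% of vehicle for the full experiment's duration. If both doses depress responses, go lower or shorten exposure.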